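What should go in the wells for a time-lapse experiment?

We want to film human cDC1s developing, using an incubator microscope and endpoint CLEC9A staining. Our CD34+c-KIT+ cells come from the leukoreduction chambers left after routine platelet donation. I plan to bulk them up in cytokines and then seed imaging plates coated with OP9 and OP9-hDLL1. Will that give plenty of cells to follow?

It may not. Platelet donors are not mobilized, and their progenitors can stall without feeders and grow sparsely on OP9-only layers. Seed them straight after sorting onto irradiated human bone marrow mesenchymal stromal cells and irradiated OP9-hDLL1, plated 3:1 the day before, in your differentiation cytokines. Over two to three weeks, this can give around 100-fold growth, roughly ten times the live yield on mouse feeders alone, with a greater proportion of cDC1-like cells. Labs' results are mixed, so compare both feeder layers in your imaging plates before filming.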